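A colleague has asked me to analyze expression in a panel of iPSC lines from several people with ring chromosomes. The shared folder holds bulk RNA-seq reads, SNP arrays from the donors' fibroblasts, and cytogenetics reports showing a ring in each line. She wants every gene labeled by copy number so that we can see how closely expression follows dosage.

None of these files measures copy number in the cultures that were sequenced. Rings can break and lose large pieces in iPSCs while still appearing in every metaphase, however stable the fibroblasts were. They can also gain segments or be replaced by a duplicate of the normal homologue. Donor labels could therefore be wrong in either direction.

My first request will be for DNA from each line's RNA harvest, to run on SNP arrays. I will calibrate on known regions, compute C = 2 × 2^L from each segment's log2 ratio, and assign integers only where they fit within noise. Intermediate values will stay continuous, and gains will be flagged. I will also check for chromosome-wide homozygosity and acquired trisomies.

If no such DNA survives, my labels remain provisional. I can look for runs of low expression with allelic imbalance at donor-heterozygous SNPs. Loss in a fraction f of cells should give a ring allele fraction of (1 − f)/(2 − f). That fallback is unvalidated, so I would check it on a fresh paired harvest. I must not infer labels from expression levels and then use them to test dosage effects.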